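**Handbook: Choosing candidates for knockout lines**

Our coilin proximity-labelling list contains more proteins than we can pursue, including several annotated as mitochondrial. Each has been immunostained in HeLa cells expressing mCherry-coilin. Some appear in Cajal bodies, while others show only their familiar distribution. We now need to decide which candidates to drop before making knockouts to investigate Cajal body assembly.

1. **Hold the negatives.** Antibodies that work elsewhere can miss targets inside bodies, even when anti-mCherry gets in. How often is unknown.
2. **Express each as a GFP fusion.** Retain its epitopes but delete mitochondrial targeting sequences so it can reach the nucleus.
3. **Repeat the same stain in far-red.** At GFP-positive Cajal bodies, compare background-subtracted body/nucleoplasm ratios between channels to test detectability.
4. **Drop a candidate on staining evidence only if its antibody tracks GFP there.** Otherwise, including when the fusion stays out, you could discard a real component.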